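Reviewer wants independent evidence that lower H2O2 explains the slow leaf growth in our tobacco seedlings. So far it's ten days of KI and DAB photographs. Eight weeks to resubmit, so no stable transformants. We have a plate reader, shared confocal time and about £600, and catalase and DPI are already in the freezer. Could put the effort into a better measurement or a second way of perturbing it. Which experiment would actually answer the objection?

I'd prioritise a second perturbation with a rescue, since better measurement alone leaves KI toxicity unanswered.

- Spend two weeks piloting dimethylthiourea (about 0.5 to 5 mM) and H2O2 add-back (10 µM to 1 mM, renewed daily).
- Then compare mock, KCl, KI and dimethylthiourea, each with and without peroxide, tracking leaf area in three independent runs. Apply peroxide separately, as KI consumes it.
- Check superoxide with NBT. Repeated KI can raise it in Arabidopsis petals, but the direction varies and tobacco may differ. If it shifts, don't attribute slow growth to peroxide alone.
- Spend the remaining money on Amplex Red, sampling before growth diverges. Spike extracts with peroxide to check for scavenger interference.

Slower growth with both scavengers, reversed as leaf peroxide recovers, would answer the objection. If rescue fails, soften the causal claim. Catalase, with a heat-inactivated control, is a fallback but acts only outside cells and penetrates poorly. DPI inhibits too many flavoenzymes to settle this.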